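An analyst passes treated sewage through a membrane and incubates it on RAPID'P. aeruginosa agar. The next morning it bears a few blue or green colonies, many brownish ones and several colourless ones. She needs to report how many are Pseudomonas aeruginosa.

Question 1: Which colonies are candidates?

Answer: All blue, green, brown and mixed ones qualify. Most true colonies are brown-tinged, and purely blue or green ones are mostly other species.

Question 2: How can she confirm them cheaply?

Answer: She restreaks each directly on the same agar, incubates at 41.5 °C for 21 ± 3 hours, and counts those regrowing in those colours.

Question 3: Why does this help?

Answer: Many impostors grow only on the membrane. Roughly a quarter of picks fail, yet almost all P. aeruginosa regrow. Evidence is limited, so she should verify this by identification.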